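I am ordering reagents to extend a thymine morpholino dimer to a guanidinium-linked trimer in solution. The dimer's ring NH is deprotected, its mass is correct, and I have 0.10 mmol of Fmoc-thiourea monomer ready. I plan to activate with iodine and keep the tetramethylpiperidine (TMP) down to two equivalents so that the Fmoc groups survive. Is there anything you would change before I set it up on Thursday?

Leave TMP out altogether and order N-ethylmorpholine. Crowded as it is, TMP attacks the activated monomer, a carbodiimide, in competition with your secondary amine. Expect its adducts to be your main contaminants, since two equivalents still supply that competitor.

N-ethylmorpholine is tertiary, so it cannot give a stable guanidine. There is no need to hold back, because a large excess improves coupling and your Fmoc groups will stay on. Start with 0.11 mmol of dimer in dry dichloromethane, add 30 mg of iodine, then 127–253 µL of N-ethylmorpholine, and finish with the thiourea.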